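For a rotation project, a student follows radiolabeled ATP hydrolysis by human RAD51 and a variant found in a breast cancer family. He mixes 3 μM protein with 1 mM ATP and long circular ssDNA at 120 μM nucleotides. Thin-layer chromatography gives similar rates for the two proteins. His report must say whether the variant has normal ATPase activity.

**Question 1. Do the matching rates justify calling the variant normal?**

They do not. He used 120/3 = 40 nucleotides per protomer, although a protomer occupies only three. Wild-type activity climbs to an optimum and then sinks as DNA increases, so his reference may have slowed to the variant's level. An almost twofold deficit can disappear this way.

**Question 2. What should he run next?**

He should keep protein and ATP unchanged and test both proteins at 0, 3, 6, 9, 12, 18, 30 and 90 μM nucleotides. The key comparison is near 9 μM, the stoichiometric amount. Because the decline has been characterized under few conditions, he must confirm where his own wild type is fastest.

**Question 3. If the variant proves slower at 9 μM, could poor DNA binding explain it?**

The position of its maximum helps him decide. A maximum at higher DNA suggests impaired binding or assembly, and calls for a protein concentration check and a separate binding assay. A smaller maximum in the same place, with no rescue by additional DNA, argues against that explanation.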